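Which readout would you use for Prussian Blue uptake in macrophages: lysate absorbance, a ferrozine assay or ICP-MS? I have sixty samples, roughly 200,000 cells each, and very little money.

I'd use ferrozine, provided a small pilot shows enough signal and complete digestion. It is cheap and measures down to roughly 1 nmol of iron per sample. With 200,000 cells, uptake of 1 pg of iron per cell gives about 3.6 nmol, so well-loaded macrophages should be measurable.

The catch is that cyanide-bound iron resists the usual mild acid release, so iron salt standards alone can underestimate uptake.

1. Wash the cells three times with PBS. Include untreated cells and cell-free wells dosed with particles, since particles stick to plastic.
2. Lyse in 200 µL of 50 mM NaOH, keeping some for protein normalization.
3. Mix 100 µL of lysate with 100 µL of 10 mM HCl and 100 µL of fresh releasing reagent (equal volumes of 1.4 M HCl and 4.5% potassium permanganate). Heat at 60 °C for two hours in a fume hood, as chlorine and traces of hydrogen cyanide can form.
4. Cool, then add 30 µL of 6.5 mM ferrozine, 6.5 mM neocuproine, 2.5 M ammonium acetate and 1 M ascorbic acid. Read near 562 nm after 30 minutes.
5. Calibrate with your own particles spiked into untreated lysate and processed identically, which corrects for consistent incomplete release.

Try untreated cells and your lowest and highest doses before committing all sixty. If the low dose is barely above background, pool wells.

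ICP-MS is better for low uptake or small differences, and is the fallback if digestion proves erratic. Ask your core facility about the price if you digest the samples yourself, and about ICP-OES, which is often cheaper. Even six samples would make a useful cross-check.

Lysate absorbance near 700 nm is nearly free and works for ranking heavily loaded samples, so try it if your pellets are visibly blue. Use a detergent lysis for that, because NaOH destroys the colour, and make the standards in lysate to allow for scattering.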